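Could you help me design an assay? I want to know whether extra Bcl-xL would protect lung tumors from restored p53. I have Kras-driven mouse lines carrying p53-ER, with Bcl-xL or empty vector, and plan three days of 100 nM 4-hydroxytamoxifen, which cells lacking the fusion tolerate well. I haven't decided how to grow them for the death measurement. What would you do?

Drug toxicity is the usual worry, but your fusion-free cells make that unlikely. I would think harder about asking a culture to speak for a tissue. When an assay leaves out the conditions that provoke damage, vulnerable and protected samples look alike. Steroid-weakened zebrafish muscle, for instance, looks intact until the larvae are warmed, probably because they then swim hard enough to tear it.

Your vulnerable sample is the empty-vector line. If it survives anyway, you could wrongly dismiss Bcl-xL as giving no protection.

In these cells, restored p53 can produce only arrest on plastic, whereas Matrigel colonies, like tumors, also undergo apoptosis. The reason is unknown and not every lab sees it, so verify it by running monolayers alongside your gels. Set cells in 3:2 Matrigel and medium, allow 48 hours for colonies, then treat, refreshing drug or vehicle daily. Stain the gels intact with calcein AM and ethidium homodimer, since extraction may lose dead cells, and confirm with cleaved caspase-3. Establish that empty-vector cells die before you score protection.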